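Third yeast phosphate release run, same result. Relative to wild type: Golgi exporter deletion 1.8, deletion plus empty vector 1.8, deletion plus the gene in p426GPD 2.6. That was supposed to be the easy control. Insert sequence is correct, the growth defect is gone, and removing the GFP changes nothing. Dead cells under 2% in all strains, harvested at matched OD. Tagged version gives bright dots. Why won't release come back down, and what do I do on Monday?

My best bet is that you're making far too much exporter, which can raise release as much as deleting it. In the deletion, phosphate apparently stays in the Golgi lumen and leaves by secretion. p426GPD combines a high-copy 2 micron origin with a very strong promoter, which can saturate Golgi retention. A protein that normally moves phosphate from the Golgi lumen to the cytosol could then reach the plasma membrane and let phosphate out of the cell, though that route is unproven. Enough remains in the Golgi to restore growth, and bright dots can easily hide a faint rim. The overshoot to 2.6 is the clue, since simple failure to complement would leave you at 1.8.

On Monday, start cloning the untagged gene with its own promoter and terminator, roughly 500 to 1,000 bp upstream and 300 bp downstream, into a CEN plasmid such as pRS416. Judge complementation with that construct. Moving the insert into p416CYC1 and p416ADH is an easy addition that gives you a dose series. The same day, transform wild type with your existing plasmid and with empty vector. If the gene raises release there too, the construct itself is causing it. Also image the GFP strain with the dots deliberately saturated and look for a rim, bearing in mind that cortical ER looks similar but usually comes with a nuclear ring.

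Assay three or four independent transformants of each, all in the same selective medium with the same phosphate concentration. Take several early time points so that you can compare rates. I'd expect native expression to bring release close to 1. Measure sulfate release in the same strains too, since a normal value argues against general leakage from living cells.

If there's no surface signal, excess protein could instead be disturbing Golgi function or phosphate regulation, and lower expression fixes that too. Measure total cellular phosphate alongside release to see whether those cells simply have more to lose.

If the CEN version gives partial or variable rescue, integrate a single copy at the native locus. Should that still sit at 1.8, suspect a second mutation or an effect on a neighbouring gene, and test a fresh deletion or check that release segregates with the marker in a backcross.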